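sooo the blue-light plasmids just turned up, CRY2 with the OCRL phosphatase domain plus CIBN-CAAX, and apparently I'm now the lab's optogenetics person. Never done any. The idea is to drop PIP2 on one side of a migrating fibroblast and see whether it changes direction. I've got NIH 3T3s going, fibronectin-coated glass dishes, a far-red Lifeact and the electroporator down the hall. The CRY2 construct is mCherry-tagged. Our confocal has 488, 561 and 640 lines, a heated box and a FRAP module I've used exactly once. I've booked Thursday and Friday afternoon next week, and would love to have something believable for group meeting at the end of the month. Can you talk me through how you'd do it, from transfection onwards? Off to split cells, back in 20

I'd spend Thursday showing that you can deplete PIP2 locally, and Friday testing turning. Blue light recruits the phosphatase within seconds, and it comes off over several minutes in darkness.

1. Electroporate the day before each session. Start with a million cells, the machine's 3T3 programme and about 5 µg DNA, split 2:2:1 between CRY2, CIBN and Lifeact. For Thursday, replace Lifeact with iRFP-PH-PLCδ1 in one batch if you can borrow it, since recruitment alone doesn't prove depletion.

2. Replate sparsely on fibronectin three to four hours before imaging. Carry dishes in foil and warm the box for an hour, using HEPES medium if there's no CO2.

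3. Find moderate expressers using only 561 and 640. White light activates CRY2, as does checking the GFP that CIBN-CAAX often carries.

4. On Thursday, give one whole-field 488 scan. The mCherry should move to the membrane, and the PH probe should leave within a minute or so. If nothing recruits, raise the light dose, then the proportion of CIBN.

5. In a fresh dish, put a 5 µm FRAP region at one edge. Start around 0.1 to 1% power every 20 seconds, checking that the module hasn't defaulted to full-power bleaching. If recruitment spreads across the cell, reduce the power.

6. On Friday, choose cells that are already migrating. Record 10 minutes of baseline, then illuminate one side of the front for 30 minutes, imaging every 20 seconds. Pick the side by coin toss and keep the region on the moving edge.

7. Interleave identically illuminated controls, ideally with phosphatase-dead OCRL. Leaving out CIBN will do for now.

8. Measure area change on the lit versus unlit side, plus turning angle. 3T3s are slow, so expect edge changes before turns.

You'll probably get only four to six cells per afternoon, so book more sessions now. A movie of local recruitment, probe loss and preliminary edge measurements would make a believable group meeting, while turning needs nearer 15 cells per condition across three transfections.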